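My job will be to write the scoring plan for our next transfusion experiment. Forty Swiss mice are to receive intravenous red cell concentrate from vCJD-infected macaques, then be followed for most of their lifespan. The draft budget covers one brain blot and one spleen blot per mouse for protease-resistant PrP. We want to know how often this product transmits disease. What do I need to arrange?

My biggest problem is that those two blots will undercount. With vCJD blood products given by vein, I should expect more than half of neurologically sick recipients overall to have no band. I can't write them off, because tissue from such mice transmits disease, sometimes as classical vCJD.

Would a positive control given crude brain homogenate reassure me? No, it would produce blot-positive disease and tell me nothing about the cases I'd miss.

I do need mice of the same age given uninfected macaque red cells, so those go on the first order. I'll ask the animal staff to record limb and tail weakness in both groups.

Next comes the dissection list, since I can't recover discarded cord. I want cervical, thoracic and lumbar segments with dorsal roots, plus spleen and brain with brainstem, each stored fixed and frozen. That applies to healthy survivors too. Some old recipients of infected macaque blood have spinal deposits while looking well, although I can't assume they are infectious.

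Every mouse gets PrP immunohistochemistry, cord included. I'll use SAF-32 and check it on known positive cord and old negative cord.

That still leaves mice with brain lesions and no detectable abnormal PrP. A colleague can code the slides so that I score spongiform change and vacuolation blind, region by region and level by level. If the controls match, I'll suspect age, foreign blood or processing artefact.

Unexplained signs or lesions alone will go down as suspected disease. I'll exclude other causes and put some into bioassay, with the same full scoring, since passage is incomplete and often yields negative blots again. Negative PMCA or RT-QuIC won't clear anyone.

The report will show attack rates both including and excluding spinal-only, symptom-free and suspected animals. I'm sending the budget back to add controls, histology and bioassays before we start.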